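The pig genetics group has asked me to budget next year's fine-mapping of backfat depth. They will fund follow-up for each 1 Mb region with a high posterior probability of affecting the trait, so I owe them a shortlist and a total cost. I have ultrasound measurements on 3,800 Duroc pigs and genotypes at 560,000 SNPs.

Ordinarily I would estimate the proportion of active windows using every SNP, but with so few pigs, a common-variance model could activate nearly all of them and bloat my shortlist. Window-specific variances would merely echo my starting proportion. I will instead estimate it with a common variance on about 50,000 evenly spaced SNPs, then fix that posterior mean in the full-density run that supplies regional probabilities. This has only limited simulation support, so before costing anything I will compare distant starts and check recovery of known proportions simulated on these genotypes.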